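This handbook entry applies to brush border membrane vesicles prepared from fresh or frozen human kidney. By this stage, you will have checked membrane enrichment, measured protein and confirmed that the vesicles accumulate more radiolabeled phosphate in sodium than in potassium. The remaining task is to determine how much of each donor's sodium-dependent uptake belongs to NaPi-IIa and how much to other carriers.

1. Divide each preparation among vehicle, BAY-767 and LC-1. BAY-767 is essential because it is selective for NaPi-IIa. LC-1, despite its published target, inhibits all three SLC34 transporters and alone exaggerates the human NaPi-IIa share by about 20–40 percentage points.
2. Titrate both compounds from 1 nM to their 100 µM solubility limit. Look for plateaus, since partial inhibition misassigns uptake.
3. Incubate triplicates in NaCl and KCl with 1% DMSO at 25°C and pH 7.4. Stop at ten seconds to stay in the linear phase.
4. Remove sodium-independent background by taking NaCl minus KCl, giving V (vehicle), S (BAY-767) and P (LC-1).
5. Assign 100 × (V − S)/V percent to NaPi-IIa, 100 × (S − P)/V to NaPi-IIb/c and 100 × P/V to non-SLC34 carriers. Keep ages and sexes apart, because pooling can hide differences.
6. Verify that both drugs spare KCl uptake and sodium-dependent leucine uptake, since a change suggests nonspecific effects.
7. Report NaPi-IIb/c jointly, because these compounds cannot distinguish the two.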